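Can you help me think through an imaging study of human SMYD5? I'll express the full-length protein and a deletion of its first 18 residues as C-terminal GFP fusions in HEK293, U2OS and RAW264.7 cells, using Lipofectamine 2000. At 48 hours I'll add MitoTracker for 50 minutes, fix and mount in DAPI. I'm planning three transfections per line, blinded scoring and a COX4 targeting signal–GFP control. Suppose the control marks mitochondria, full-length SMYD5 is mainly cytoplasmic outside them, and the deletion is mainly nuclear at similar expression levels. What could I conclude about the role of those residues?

If I ended up wrong despite a good COX4 control, where would the mistake be? That control shows that I can recognise mitochondrial targeting, but it cannot tell me whether GFP alters SMYD5. The tag adds about 27 kDa and might mask a signal or slow nuclear entry. However, both constructs carry the same tag at the opposite end from the deletion, and the N terminus stays free. A general tag effect would act on both. To explain the contrast, GFP would have to create a dependence on those 18 residues that the native protein lacks, in three cell lines. That is possible but unlikely, and the nuclear mutant shows that a fusion can get in.

The other step I cannot see is whether the fluorescence still belongs to intact protein. Cleavage or downstream translation initiation in the deletion construct could yield a small GFP product that enters nuclei freely. But most of the signal would have to come from that fragment, and free GFP spreads through both nucleus and cytoplasm rather than concentrating strongly in the nucleus. A mainly nuclear pattern fits it poorly, and an anti-GFP blot would easily confirm the sizes. Similar expression levels also make saturation of a retention system a poor explanation for the difference.

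I would conclude that the first 18 residues are needed to keep expressed SMYD5 predominantly cytoplasmic in these cells, and that they do not act as an effective mitochondrial targeting signal under these conditions, although a small mitochondrial pool could go unseen. The images do not distinguish nuclear export, cytoplasmic retention or masking of an import signal. Nor do they show that the residues are sufficient, which I would test by attaching them to a reporter that otherwise enters the nucleus.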